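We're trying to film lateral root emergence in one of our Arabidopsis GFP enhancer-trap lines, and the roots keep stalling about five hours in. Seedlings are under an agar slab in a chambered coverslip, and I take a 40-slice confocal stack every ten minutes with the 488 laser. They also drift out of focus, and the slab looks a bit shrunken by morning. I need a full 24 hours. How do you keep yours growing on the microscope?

My best bet is that the slab is drying, which explains both the shrinkage and the drift, with laser damage adding to the stall. Poor aeration under thick agar comes third.

Use a fresh slab about 3 to 4 mm thick, made with half-strength MS and 1% agar, covering only the root. Put wet tissue inside the chamber, close the lid and seal with Parafilm, leaving a small gap covered with micropore tape. Let it settle on the stage for an hour. Keep it near 22 °C and light the shoot between scans on its usual day cycle.

Cut the exposure to 15 to 20 slices, 2 to 3 µm apart, every 20 minutes, which is plenty for emergence. Use minimal laser power, no averaging and a pinhole around 1.5 to 2 Airy units. Turn on hardware autofocus if available.

To separate the causes, run one night with a seedling on the old settings, one on the new and one unscanned in the same chamber. If only scanned roots stall, reduce exposure further or move to a spinning disc. If all stall, check the temperature and try slow perfusion with liquid medium.

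Rotating plates 90 degrees about 24 hours beforehand induces a primordium at the bend, which usually emerges sideways, conveniently within your imaging plane.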